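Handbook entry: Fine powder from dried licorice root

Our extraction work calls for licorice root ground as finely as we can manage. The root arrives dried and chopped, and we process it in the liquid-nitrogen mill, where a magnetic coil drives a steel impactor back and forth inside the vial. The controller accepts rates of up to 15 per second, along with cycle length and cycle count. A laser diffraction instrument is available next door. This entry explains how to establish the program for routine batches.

Settle the impactor rate before adjusting the time. The finest powder can come from a middle rate, and the maximum can leave particles about twice as large, a loss that extra grinding may never recover. The field may reverse before the impactor finishes its stroke, although that explanation is untested.

1. Fix the vial type and sample mass at what you will use routinely, because the best rate may depend on both.
2. Program 5 minutes of precooling and four 3-minute cycles, with 1 minute of cooling between cycles. The cooling keeps the root brittle.
3. Mill a fresh load at 10 per second, then others at 8, 12 and 15. Keep the spacing close near the best rate, since missing it by two can make the powder about half again as coarse.
4. Rank the powders by their surface-weighted mean diameter from laser diffraction, D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ. Also read D90, the 90th-percentile diameter, because the mean can hide a coarse tail.
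5. At the best rate, try four cycles of 1, 2, 3, 4 and 5 minutes each. Adopt the shortest time at which size levels off, since longer milling gains little and can coarsen the powder.
6. Repeat the chosen rate and its neighbors with independently milled loads. Remeasuring one powder does not reveal variation between grinds.
7. Compare rates again whenever the material, load or vial changes. If size stalls at a high rate, lower the rate before adding cycles.

If trials are impossible, use four 4-minute cycles at 10 per second. These starting values rest on limited evidence and do not apply to ball or rotor mills.

Roasting beforehand at 180 °C for 15 minutes may roughly halve the size, but a few minutes more can scorch the root. It changes color, solubility and composition, so omit it when studying native constituents.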